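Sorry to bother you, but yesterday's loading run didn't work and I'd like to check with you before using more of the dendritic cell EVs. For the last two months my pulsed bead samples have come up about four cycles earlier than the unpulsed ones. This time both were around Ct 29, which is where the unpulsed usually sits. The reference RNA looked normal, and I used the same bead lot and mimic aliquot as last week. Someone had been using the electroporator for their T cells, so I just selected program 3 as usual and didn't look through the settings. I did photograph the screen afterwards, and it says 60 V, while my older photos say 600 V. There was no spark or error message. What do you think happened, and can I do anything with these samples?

It looks as though program 3 was changed and your samples got 60 V instead of 600 V. A tenth of the usual field would give essentially no loading and no error, which fits both samples sitting at Ct 29 with normal reference RNA. You were right to check, and there's no reason to suspect the EVs.

If you have any unlysed material kept cold, it should be largely unharmed and is worth pulsing again. Put it in fresh electroporation buffer, replace the mimic if it was washed out or digested, and keep an unpulsed portion. Treat it as a pilot, and don't add mimic to anything that may still contain RNase. Anything already lysed can't be reloaded, so record it as a 60 V run and leave it out of your loading results.

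Before repeating, compare every setting with your older photos, since pulse length or capacitance and pulse number may have changed too. Fire a buffer-only cuvette and check the delivered voltage, then run one small pulsed and unpulsed pair. If the four-cycle gap returns, carry on. If not, try fresh buffer and a new cuvette, then have the output checked.

Save your settings in a separate named slot, and let the T cell user know before you change program 3 back.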